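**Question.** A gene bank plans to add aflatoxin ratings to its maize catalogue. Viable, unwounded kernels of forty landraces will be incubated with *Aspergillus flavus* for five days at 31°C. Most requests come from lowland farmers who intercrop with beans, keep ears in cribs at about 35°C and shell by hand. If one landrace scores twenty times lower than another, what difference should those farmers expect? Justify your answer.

**Model answer.** Material of diverse origin is being graded under a single conventional condition, for use under another. Each candidate has its own working range, so a fixed condition catches some at their best and others far from it. The protease caspase-8, for example, seems poor at cutting the protein gasdermin E in standard neutral buffer, but does markedly better in the mild acidity of stressed cells.

Here the candidates are landraces, and the condition is an incubator four degrees cooler than the cribs. The catalogue could promise an advantage that farmers never see. One might expect 31°C to be the severest test, since it suits toxin formation, but the living kernel responds to temperature too.

The farmers' difference therefore cannot be predicted, and may be nil. At 35°C the fungus still makes abundant aflatoxin, and a resistant landrace can accumulate as much as a susceptible one, probably because its defences falter. How often this happens is unknown. Before listing any landrace as resistant, for growing or breeding, the bank should retest it at 31°C and 35°C side by side, in triplicate in two runs, and base its rating on the higher mean.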